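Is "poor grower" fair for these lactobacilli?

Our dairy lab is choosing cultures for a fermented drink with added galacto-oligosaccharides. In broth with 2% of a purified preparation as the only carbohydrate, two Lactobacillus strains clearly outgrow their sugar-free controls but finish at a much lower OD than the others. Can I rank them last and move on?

Try them on less sugar first. Final biomass sometimes drops as oligosaccharide concentration climbs, and 2% can hide close to half of the achievable growth. The evidence is limited and comes from a different organism and sugar, so check yours directly. Run 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2% for about 72 hours, keeping inoculum and broth strength equal and including your better growers. Rank by peak blank-corrected OD, confirmed in a repeat, and quote the concentration. One low endpoint establishes neither poor utilization nor an acid limit.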